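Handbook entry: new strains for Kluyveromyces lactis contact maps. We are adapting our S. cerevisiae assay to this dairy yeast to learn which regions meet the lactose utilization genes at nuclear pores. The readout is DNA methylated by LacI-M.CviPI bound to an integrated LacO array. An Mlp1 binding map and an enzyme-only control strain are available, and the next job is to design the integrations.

1. Locate the nearest Mlp1 peak on both sides of each candidate site, since either could anchor it.
2. Put the discovery array 7–9 kb from the nearest peak. In S. cerevisiae, arrays within about 3 kb miss most distant partners, probably through restricted motion.
3. Build a companion at 2–3 kb and compare distant counts, because this spacing rule is untested in K. lactis.
4. Never declare partners scarce from the close strain alone. Local methylation can look excellent while long-range detection is poor.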